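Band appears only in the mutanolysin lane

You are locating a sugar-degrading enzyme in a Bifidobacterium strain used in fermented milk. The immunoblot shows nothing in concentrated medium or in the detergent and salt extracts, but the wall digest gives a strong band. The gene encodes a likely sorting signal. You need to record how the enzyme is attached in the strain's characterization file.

**Possible causes.** The enzyme may be bonded to peptidoglycan, firmly adsorbed, or caught in the mesh. Digestion frees it in each case, and this band pattern can persist with no sortase present. How frequently that happens is unknown.

**Action.** Run the parent beside a sorting-motif mutant or a derivative with all sortases deleted, including pilus sortases. From each, prepare medium, a buffer control, a 0.5% SDS extract (25 °C, 90 minutes), a 1 M LiCl extract (42 °C, one hour), and a mutanolysin digest in 0.5 M sucrose with protease inhibitors. Use separate aliquots, match loading by optical density times culture volume, and check that a known non-covalent binder washes off.

**Interpretation.** More enzyme in the mutant's medium or extracts supports anchoring through the sortase pathway. If nothing moves, or you cannot make mutants, test retention on purified walls boiled in SDS, or seek the wall-linked peptide by mass spectrometry. Until then, enter "tightly wall-associated, linkage undetermined" in the file.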